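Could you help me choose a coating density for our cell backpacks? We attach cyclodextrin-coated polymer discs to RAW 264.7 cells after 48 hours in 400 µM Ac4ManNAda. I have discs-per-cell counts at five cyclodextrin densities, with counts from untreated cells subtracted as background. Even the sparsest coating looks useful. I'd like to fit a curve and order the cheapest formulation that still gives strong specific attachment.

Adamantane-labeled RAW 264.7 cells are activated before they meet cyclodextrin, with elevated CD11b and roughly lipopolysaccharide-level CD86 and F-actin, though no nitric oxide response. Your sparsest coating may therefore be getting credit for stickier cells.

Before ordering, rerun the series with uncoated discs included. Within one labeled batch, subtract uncoated attachment from attachment at each density, and fit those differences.

Also stain disc-free cultures given vehicle, Ac4ManNAda, amantadine (up to 800 µM) or ManNAc (2 mM) for those markers. Partial activation by amantadine, with none from ManNAc, implicates the tag.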